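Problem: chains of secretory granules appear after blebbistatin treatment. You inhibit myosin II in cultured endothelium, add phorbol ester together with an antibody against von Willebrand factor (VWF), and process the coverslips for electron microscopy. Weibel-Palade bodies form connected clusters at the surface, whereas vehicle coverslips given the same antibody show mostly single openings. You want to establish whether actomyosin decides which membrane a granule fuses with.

Such chains can arise when two obstacles to VWF release coincide. The antibody tethers emerging cargo while the inhibitor weakens the squeeze that expels it. Retained cargo probably stalls clathrin-mediated retrieval, leaving a membrane that later granules can fuse with. Your tidy vehicle control cannot exclude this, because antibody alone does little.

Prolonged opening is not enough either. Cytochalasin alone keeps fused granules open for minutes without raising cumulative fusion, and the large rise comes when antibody is added. Whether blebbistatin does likewise needs checking:

1. Prepare inhibitor and vehicle coverslips both with and without antibody in the stimulation medium.
2. Fix, leave unpermeabilised, and detect external VWF with antibody and 10 nm gold.
3. Follow labelled granules through serial sections and calculate the proportion touching another granule.
4. Calculate inhibitor minus vehicle for each medium. The antibody-free difference is the drug's own effect, and the gap between the differences is the interaction.

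If the excess disappears without antibody, report obstructed release and drop the partner-selection claim. If it remains, investigate whether blebbistatin itself hinders release or retrieval.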